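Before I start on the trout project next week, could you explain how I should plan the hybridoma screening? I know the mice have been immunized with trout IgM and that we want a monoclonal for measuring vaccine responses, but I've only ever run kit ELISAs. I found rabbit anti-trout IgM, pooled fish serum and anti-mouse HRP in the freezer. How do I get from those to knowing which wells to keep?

I'd screen with a capture ELISA, using the rabbit antibody to pull IgM out of the fish serum. Set it up before the fusion, because hybridomas won't wait while you optimize.

Coat overnight at 2 µg/mL, block with 1% BSA, and add trout serum at about 1:500. Follow with 50 µL of supernatant, then anti-mouse HRP at about 1:5,000, allowing an hour each and washing between steps. Develop with TMB. Ideally, the conjugate should be IgG Fc-specific and rabbit-adsorbed. Titrate the reagents using immune mouse serum as your positive, with preimmune serum and culture medium as negatives.

Screen around 10 to 14 days after fusion. Expand wells reading at least three times background, and retest with and without trout serum to drop anything that binds the rabbit coat or blocker. Freeze the survivors early and subclone twice by limiting dilution.

Confirm on purified trout IgM or a reducing blot, where the heavy chain runs at roughly 70 to 75 kDa, although some good clones won't blot. If there is leftover immunogen, coating it directly at 1 to 2 µg/mL also makes a simpler primary screen.

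Choose your winners in the assay you ultimately want: vaccine antigen on the plate, vaccinated or naive trout serum, then supernatant and conjugate. Keep the clones that best separate the groups across several fish.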